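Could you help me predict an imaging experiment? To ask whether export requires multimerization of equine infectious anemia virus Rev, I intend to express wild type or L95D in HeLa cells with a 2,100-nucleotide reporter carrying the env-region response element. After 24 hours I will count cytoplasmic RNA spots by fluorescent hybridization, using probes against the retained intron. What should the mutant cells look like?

The first thought is that spliced RNA, which leaves without Rev, could swamp your counts, but intron probes won't detect it.

What concerns me is that one mutation must speak for one step in a process with several. Proteins reuse their parts, so a change can interrupt an earlier step too, and the step you meant to test inherits the whole failure. A bacterial kinase offers a related trap: removing its phosphorylation sites probably also separates its subunits, giving a false picture of what phosphorylation does.

For Rev, the earlier step is getting to the nucleus, and L95D is defective there as well as in multimerization. Expect very few cytoplasmic spots, even if your RNA could manage with poorly multimerizing Rev.

Switch to E109K, which is normally localized but retains some self-association, or to L95D with an SV40 nuclear localization signal at its C-terminus. Stain Rev alongside the RNA. At your length, I'd expect counts near wild type with E109K and partial recovery with the fusion. Don't extend that to longer RNAs, where dependence tends to be greater: at around 5,000 nucleotides, even E109K is clearly defective.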